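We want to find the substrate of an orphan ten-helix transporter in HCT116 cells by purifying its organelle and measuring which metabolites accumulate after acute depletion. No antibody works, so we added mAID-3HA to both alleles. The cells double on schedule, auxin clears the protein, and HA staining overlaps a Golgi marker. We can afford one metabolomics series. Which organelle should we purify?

Purification follows staining, and staining reports where the fusion accumulates. A degron can strand most of a transporter along the secretory route, while a small delivered pool may sustain growth. Healthy cells with Golgi staining therefore fit either residence or stalled transit.

To distinguish these, knock in HA alone at the same site and co-stain both lines with organelle markers. Choose the organelle from the HA-only line, confirming disagreement or Golgi staining with another tag position. Then use the validated degron line for depletion. How often human proteins stall this way is unknown.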